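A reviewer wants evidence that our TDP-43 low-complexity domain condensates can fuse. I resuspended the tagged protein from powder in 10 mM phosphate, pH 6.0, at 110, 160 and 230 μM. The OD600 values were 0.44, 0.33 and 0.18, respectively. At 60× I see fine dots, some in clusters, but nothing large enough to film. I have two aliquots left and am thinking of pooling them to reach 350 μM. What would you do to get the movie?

Your turbidity falls as protein rises, and even your weakest sample is concentrated for this preparation. That pattern suggests that droplet growth is stopping at ever smaller sizes. Tiny droplets scatter little light, so 0.18 does not mean you are close to the phase boundary. Pooling would promise more dense phase at equilibrium, but would probably spend your protein on more dots.

First, check the pH of the existing tubes. Acid left from purification increases with the powder added and could contribute to the trend. Hold everything from here on at pH 6.0.

Second, dilute some of the 230 μM material to 115 μM with the same phosphate buffer, and follow both images and OD600 for several minutes. If it grows cloudier and the dots enlarge, they were not simply irreversible aggregates. An old sample may no longer respond.

Third, use one aliquot for fresh preparations at 20, 40 and 80 μM. If it stretches to only one, choose 40 μM. This drop in concentration is the change most likely to get your movie.

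Fourth, view them at matching ages and score how many contacts end in a single round droplet. Take the condition with frequent mergers and diameters of a few micrometers, even if another is milkier.

Fifth, monitor a companion sample with thioflavin T, then use your last aliquot to record within the period before fluorescence climbs. Clustering alone does not show that fibrils have formed.

Finally, if an additive would be acceptable, 100 μM protein with 20 ng/μL yeast RNA is a fallback. It can allow fusion within minutes while hardly affecting OD600. Report it as a separate condition.

In your response, state the concentration at which fusion occurred and avoid claiming a mechanism. Overly strong helix contacts are only a proposed cause, and the suggested range rests on sparse observations, so your own series must confirm it.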